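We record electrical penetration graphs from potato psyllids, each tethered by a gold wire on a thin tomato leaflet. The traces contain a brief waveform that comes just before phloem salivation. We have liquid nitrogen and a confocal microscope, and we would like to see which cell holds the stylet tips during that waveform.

A waveform can be matched to a cell only if the stylets stay where they were when it was recorded. Those stylets are attached to an exposed body. Nitrogen poured straight onto the body cools it quickly, but also pushes it, which tends to drag the stylets out. The cold must therefore arrive without the push, and a thin leaf can conduct heat while blocking the stream.

It follows that the psyllid should hang underneath while you pour on the upper face. Fix leaflet and tether to one rotatable holder, let the insect grip the underside, and turn it downward. Pour during the target waveform, confirming that it lasts until freezing. Cover with powdered dry ice, then hold the leaflet in 95% ethanol for at least two days at −78.5 °C and one at −20 °C. Warm it slowly before dissecting and staining.

Even shielded aphids leave stylets in only a third to a half of attempts, so allow at least two to three freezes per sample needed. This rests on practical experience with small aphids on melon, so check psyllid retention in a pilot.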